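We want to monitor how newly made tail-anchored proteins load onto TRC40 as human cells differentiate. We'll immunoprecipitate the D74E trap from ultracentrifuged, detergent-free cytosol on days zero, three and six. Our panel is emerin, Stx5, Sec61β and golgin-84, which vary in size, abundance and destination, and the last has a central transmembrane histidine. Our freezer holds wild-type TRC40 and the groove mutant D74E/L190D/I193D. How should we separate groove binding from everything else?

Best answer. Most people would worry about mature proteins coming down on membrane fragments, but your ultracentrifugation deals with that.

Think harder about the reference, since the handy choice is a damaged version of the thing you're measuring. Whatever activity it keeps is counted as background. Speech researchers can set software to cancel the variation in the vowels that a speaker hears, yet much remains, probably from imperfect processing. Behaviour that persists can then look independent of hearing.

If your groove mutant defines background, golgin-84 will seem to have little or no groove binding, while the other three reassure you that the control works. L190D/I193D loses those ordinary clients, even Sec61β with its backup routes, but retains golgins with a central histidine at least as well as D74E does. Its negative patch may accommodate their anchors, although that is still a hypothesis.

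Make the opposite-charge trap, D74E/L190K/I193K, and run both mutants, D74E and empty vector at every time point. Blot and divide client by bait. Use the loss with aspartates to follow your ordinary clients, and the loss with lysines to follow golgin-84. If you extend the panel, inspect each anchor first, and propose binding outside the groove only when both mutants retain the protein.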